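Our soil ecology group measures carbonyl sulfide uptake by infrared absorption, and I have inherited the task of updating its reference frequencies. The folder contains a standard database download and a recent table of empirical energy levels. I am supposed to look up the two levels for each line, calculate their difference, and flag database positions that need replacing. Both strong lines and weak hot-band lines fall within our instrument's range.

I should verify each line's upper label before looking up its energy. A mistaken branch would lead me to a neighbouring J, about 0.4J cm⁻¹ away for this molecule. At J = 25, I could end up moving a perfectly good line by 10 cm⁻¹. I have no evidence that this particular list is affected, so I need to count the disagreements.

The per-line references should lead me to the parent data. With temperature and abundance conventions aligned, I will seek a unique partner having the same lower state, a wavenumber within 0.005 cm⁻¹ and an intensity within twofold. Branch, upper J and upper parity stay out of that search. If partners disagree on those labels, my empirical table can tell me which allowed level matches E″ + ν. I will check my parser against raw rows and save the old labels before changing any.

Then comes the requested lookup, with no limit on the position difference. I will plot absolute residuals logarithmically against wavenumber, before and after repair. Label errors should disappear for strong and weak lines alike, leaving the positions that deserve attention.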